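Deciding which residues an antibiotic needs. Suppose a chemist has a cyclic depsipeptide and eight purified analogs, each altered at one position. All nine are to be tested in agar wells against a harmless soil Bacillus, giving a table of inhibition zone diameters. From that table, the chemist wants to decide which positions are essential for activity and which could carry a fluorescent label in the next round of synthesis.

Calling a position essential rests on showing that its analog has lost activity, and a blank at one generous dose cannot show that. At least one cyclic depsipeptide produces a clear zone at a low dose and none at ten times its best dose. If an analog behaved that way, heavy loading would make a dispensable residue look essential.

Begin with the parent. From one stock, deliver 0.05, 0.5, 5, 50 and 100 µg in 50 µL of methanol to 7 mm wells, with triplicates and a solvent control. Hold the volume constant and record concentration alongside mass, as it is unsettled which controls the loss of inhibition. The analogs may first be compared at the parent's best dose, but each must go through the full series before being called inactive.

Where zones rise or plateau, use standard analysis within the tested range. Where they decline, insert intermediate doses to locate both boundaries of activity. Retest the high-dose blanks beside an active dilution of the same stock on one plate, to exclude a spoiled stock or an unresponsive lawn. Tabulate the lowest active, best and highest active doses, and fit no rising or saturating curve across the decline.

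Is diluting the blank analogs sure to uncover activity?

No. Some close analogs of the known compound, including its ring-opened form, are inactive at low doses too. The effect itself is unexplained and established for just one compound and one strain, so the best dose must be found afresh here. Where overloading does hide activity, however, lower doses reveal it whatever the cause.

Now assign the positions. An analog that inhibits anywhere in the series shows that its change is tolerated, so shortlist that position for labeling. Treat a position as a candidate essential site only if its analog is blank throughout, and state the doses and assay behind that judgment.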